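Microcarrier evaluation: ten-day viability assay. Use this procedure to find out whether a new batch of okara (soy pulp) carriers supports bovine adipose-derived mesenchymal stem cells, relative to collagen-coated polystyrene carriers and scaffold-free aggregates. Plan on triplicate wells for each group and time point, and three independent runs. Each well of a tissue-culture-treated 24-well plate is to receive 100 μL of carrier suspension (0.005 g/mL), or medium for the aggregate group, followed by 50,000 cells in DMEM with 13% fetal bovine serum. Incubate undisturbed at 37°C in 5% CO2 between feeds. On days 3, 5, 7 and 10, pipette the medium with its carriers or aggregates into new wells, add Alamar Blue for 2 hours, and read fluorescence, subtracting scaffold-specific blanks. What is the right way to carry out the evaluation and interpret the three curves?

The detail I would look at hardest is the plate. Tissue-culture-treated polystyrene is made for cell attachment, and mesenchymal stem cells in 13% serum settle and stick to it within hours. Each well gets only 0.5 mg of carriers. For typical polystyrene beads, that is roughly 0.2 cm² of surface against 1.9 cm² of well floor. Without agitation, most cells will probably land on the floor and stay there.

The transfer then leaves those cells behind. The aggregate group suffers most, because it depends on cells having nothing to attach to except each other. It will mainly form a monolayer, and the transferred medium will read near blank. The carrier curves will reflect how many cells each material captured in competition with the plastic, plus later migration, so differences in settling and floor coverage could pass for differences in growth support. Blanks cannot correct this.

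Okara could also reduce or adsorb the dye, but your scaffold-specific blanks cover direct reduction, provided they are incubated and fed alongside the samples. Adsorption is probably minor at this loading compared with losing most of the cells.

I would not run this as written, since it will probably give low carrier signals and a nearly flat aggregate curve that falsely suggests poor survival. Use ultra-low-attachment or poly-HEMA-coated plates for all three groups, and mix gently at intervals during the first few hours of seeding. Confirm on day 1 that aggregates have formed and carriers bear cells, transfer with wide-bore tips, and check the emptied wells for leftover cells. Add a day 1 reading to separate initial attachment from later expansion. A rising okara curve comparable to the collagen curve would then indicate that the batch supports growth. Read all three as metabolic activity, remembering that compact aggregates can give less signal per cell.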